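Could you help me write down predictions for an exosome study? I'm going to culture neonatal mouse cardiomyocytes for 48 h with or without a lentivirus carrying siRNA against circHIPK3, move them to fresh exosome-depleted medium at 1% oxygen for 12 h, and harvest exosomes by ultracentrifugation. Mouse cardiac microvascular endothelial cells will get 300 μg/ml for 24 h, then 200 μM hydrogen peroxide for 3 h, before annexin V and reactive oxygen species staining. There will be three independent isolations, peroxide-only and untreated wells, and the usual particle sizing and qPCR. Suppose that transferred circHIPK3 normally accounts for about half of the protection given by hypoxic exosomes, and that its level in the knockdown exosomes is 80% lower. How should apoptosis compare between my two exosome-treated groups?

Let's call the drop in apoptosis produced by ordinary hypoxic exosomes P. Half of P comes from transferred circHIPK3 and half from other cargo. If we remove 80% of the circHIPK3, and its effect is roughly proportional to dose, we lose 0.8 × 0.5, or 40% of P, and keep 60%.

Now we ask whether anything else travels with the knockdown exosomes. Lentivirus is similar in size and would pellet with them, so it could silence the endothelial cells' own circHIPK3. To matter, it would have to transduce a sizeable share of those cells and act within about a day. But the inoculum has spent 48 hours decaying at 37 °C, we discard that medium before collection, and a standard vector produces no progeny. Carryover should therefore be minor. Some siRNA could also be packaged into the exosomes, although passive loading and delivery are generally inefficient. Either effect would tend to widen the gap between our groups without reversing it.

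We should also ask whether 300 μg/ml, a generous dose, saturates the response. For the difference to vanish, one fifth of the usual circHIPK3 would have to give its full benefit. Individual RNAs are usually scarce in exosomes, so that seems unlikely, though a curved dose response makes our 40% approximate.

So we predict more apoptosis with knockdown exosomes than with control hypoxic exosomes, but still less than with peroxide alone. As an illustration, if peroxide alone gives 40% annexin V-positive cells and control exosomes give 20%, knockdown exosomes should give about 28%. Untreated wells should be lowest, and reactive oxygen species will probably follow the same order, though not necessarily in the same proportions.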